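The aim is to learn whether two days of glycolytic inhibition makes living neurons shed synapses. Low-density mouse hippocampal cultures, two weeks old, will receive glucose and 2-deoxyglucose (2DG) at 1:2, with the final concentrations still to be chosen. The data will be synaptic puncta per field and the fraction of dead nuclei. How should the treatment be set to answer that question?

Puncta per field equal living neurons per field times puncta per neuron. Attributing a decline to shedding therefore requires unchanged survival. Fixing the ratio cannot secure that: at 1:2, lowering both sugars increases death, a direction supported by limited evidence. Nor can tolerance of low glucose alone secure it. So begin with 10 mM glucose and 20 mM 2DG, which these cultures survive. Compare death against normal medium and 10 mM glucose plus 20 mM mannitol. Count synapses once survival matches both and two-hour NADH/NAD+ is lower than with mannitol.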